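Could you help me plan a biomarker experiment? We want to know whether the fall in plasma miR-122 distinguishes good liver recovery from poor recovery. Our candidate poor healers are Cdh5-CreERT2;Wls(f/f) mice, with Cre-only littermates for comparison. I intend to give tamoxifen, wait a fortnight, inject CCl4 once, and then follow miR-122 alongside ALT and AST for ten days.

Move tamoxifen to after the CCl4. Mice already lacking endothelial Wls show no detectable injury from a single dose, so you would have no recovery to track. Their remaining Cyp2e1-positive hepatocytes are a poor guide to damage, and other zonation mutants range from partly protected to fully susceptible, so injury needs measuring in each genotype. Inject CCl4 on day 0, follow with three daily tamoxifen doses in both groups, and compare ALT/AST on day 2. Once you have confirmed similar rises, evaluate miR-122 over the recovery period.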